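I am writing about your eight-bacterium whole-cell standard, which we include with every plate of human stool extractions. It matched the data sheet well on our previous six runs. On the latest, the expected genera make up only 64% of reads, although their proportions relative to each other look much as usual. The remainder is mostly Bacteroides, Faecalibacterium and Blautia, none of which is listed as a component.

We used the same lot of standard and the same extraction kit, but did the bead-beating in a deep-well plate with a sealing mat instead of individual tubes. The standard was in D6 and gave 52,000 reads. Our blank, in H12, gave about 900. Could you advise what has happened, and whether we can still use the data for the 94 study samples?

Most likely, stool lysate leaked into D6 under the sealing mat during bead-beating. The extra genera are typical of human stool, and the normal ratios among the expected organisms suggest the standard and lysis were fine. Your blank offers limited reassurance, as H12 has three neighbours while D6 has eight.

Please treat the study data as provisional. Stool usually yields more DNA than the standard, so the samples may be much less than 36% contaminated, but mixing between them is harder to see.

- Compare the foreign sequence variants in D6 with every sample. Matches to several neighbours suggest leakage, while a single donor could mean a pipetting slip.
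- Check whether adjacent samples share more variants than distant ones, and whether the blank contains stool organisms.
- Repeat the PCR and sequencing from the D6 extract. A clean result points to library preparation, which you could redo from existing DNA.

If only D6 is affected, the data should be usable for broad comparisons, with caution over rare taxa. If mixing is widespread or the checks are inconclusive, re-extract from stool. Do not subtract these genera, since they also belong in your samples.

Next time, return to screw-cap tubes, or validate a heat seal with a checkerboard of stool and blanks. Spin plates before unsealing and place two blanks among the interior wells.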